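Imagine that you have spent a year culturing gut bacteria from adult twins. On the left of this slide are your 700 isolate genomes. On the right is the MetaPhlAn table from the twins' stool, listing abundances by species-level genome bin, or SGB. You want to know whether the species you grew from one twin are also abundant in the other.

You might simply look up each genome's nearest SGB. But MetaPhlAn recognises marker genes, and even with the same database, it can file a whole bin's isolates under another name. You would be reading the wrong row for both twins. So, before joining, simulate reads from several genomes in every bin, including the strong matches. Profile each genome's reads exactly as you profiled the stool. Where MetaPhlAn consistently gives another label, adopt it for that bin. Where answers vary, test every member. Then use the same route to rescue genomes that missed your similarity cutoff.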